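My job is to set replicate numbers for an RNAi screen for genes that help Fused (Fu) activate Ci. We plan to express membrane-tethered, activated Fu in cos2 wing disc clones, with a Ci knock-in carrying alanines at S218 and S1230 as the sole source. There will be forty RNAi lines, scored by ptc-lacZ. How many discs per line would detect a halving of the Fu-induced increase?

Before calculating power, I need to know that there is an increase to halve. We would be borrowing an effect size from the normal protein for a mutant, in cells that also lack a regulator. Two alterations together can erase or invert a response that survives either one, and replication can't repair a wrong assumption about its sign.

In this screen Ci is short of Fu sites and Cos2 is gone. Fu will probably push the reporter down. If so, a knockdown that weakens Fu could brighten the clones, and we would pass it over while searching for dimmer ones.

The doubling I might have put in the spreadsheet applies to Ci with intact sites. Without Cos2, variants missing a site cluster aren't stimulated, and typically drop by one-third to two-thirds. The inhibition is unexplained, so I can't treat it as a stand-in for activation either.

I'll ask to run the screen with wild-type Ci. First I'll pilot cos2 clones with and without activated Fu, normalising to wild-type anterior-posterior borders from the same experiment. I expect roughly 50% and 100%, which would put a halved response near 75%. I'll calculate disc numbers from that 25-point difference and the pilot's variation between discs, allowing for forty comparisons.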